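Anyone reconstructing an ancient protein would assume that a mutation is safely dated once several reconstructions agree. But if they all use the same few modern sequences, they can all merge separate, later changes into one early event. Denser sampling exposes the mistake.

Generally, repeating an analysis leaves its inherited bias untouched.

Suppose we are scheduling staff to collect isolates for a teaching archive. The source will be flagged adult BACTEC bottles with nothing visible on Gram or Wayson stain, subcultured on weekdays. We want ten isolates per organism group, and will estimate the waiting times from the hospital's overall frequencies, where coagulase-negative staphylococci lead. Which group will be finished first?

Our bottles are chosen by two failures with a common requirement, and anything prone to fail that requirement gets chosen disproportionately. The smears are our reconstructions, and small drops are our sparse sequences. Perhaps scanty or clumped cells never reach the slide, though that is untested. The timetable will promise easily seen organisms far too soon.

Bet on yeasts. On one centre's evidence they supply around half of these isolates, mostly Candida albicans, while coagulase-negative staphylococci supply a few percent. Before booking anyone, tabulate from a year's subcultures how many of each group Gram catches, Wayson rescues and both miss. Divide ten by each group's yearly double misses to estimate its wait in years.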